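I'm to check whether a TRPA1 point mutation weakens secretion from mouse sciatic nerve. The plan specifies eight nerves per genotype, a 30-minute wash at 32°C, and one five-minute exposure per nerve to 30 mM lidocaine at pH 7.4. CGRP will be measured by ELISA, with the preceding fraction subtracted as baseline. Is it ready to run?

Desensitisation is the obvious worry, but no nerve is stimulated twice.

What bothers me is that I'm damaging one route and reading an endpoint that others might reach. A surviving route can make a real defect invisible. The protein Alix shows how: a fragment of it touches its partner Gag in two places, so a mutant missing one contact still passes a binding test.

Here TRPA1 would be the missing contact. The surviving one would be the channel-independent release that 30 mM lidocaine evokes, partly through internal calcium stores. Wild-type nerves also release less at that concentration, and even complete knockouts converge with them. I could end up calling a dead channel functional.

So it isn't ready until the lidocaine is down to 10 mM, where loss of either TRPA1 or TRPV1 takes away over 90% of release. I'll dissolve the anhydrous hydrochloride at 2.71 mg/mL in synthetic interstitial fluid and recheck the pH. If there are spare double-knockout nerves, I'll include them, and they should give no response to that solution.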